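Heating coated carbon nanotubes in oxygen is meant to measure their polymer: burn off the coating and record the weight lost. With polyamine coatings the answer comes out too high, even after subtracting a bare-tube blank, probably because coated tubes burn early as well. The general difficulty is that a blank corrects only for what it reproduces. Everything else is booked to the substance of interest.

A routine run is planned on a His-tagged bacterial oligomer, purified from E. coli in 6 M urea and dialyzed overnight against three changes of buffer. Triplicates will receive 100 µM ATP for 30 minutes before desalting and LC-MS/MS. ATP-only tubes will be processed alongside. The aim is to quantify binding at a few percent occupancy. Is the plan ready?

Here too, everything above the blank gets a single explanation. Nucleotide already in the protein would be counted as newly bound, just as tube carbon is probably counted as coating, and low occupancy could be appreciably overstated. One difference helps: the nanotube error seems to require both components together, whereas this background can be measured in protein alone.

The plan needs that control. ATP and ADP, probably from the host, can outlast urea purification and dialysis. Only traces in one protein are documented, so there is no standard correction.

1. Add triplicates of the same batch without ATP, plus buffer-only tubes.
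2. Desalt identically, measure recovered protein and extract in 80% methanol with labeled standards.
3. Calculate total occupancy as (protein with ATP − ATP alone)/monomer, and baseline as (protein without ATP − buffer)/monomer.
4. Report both and their difference, claiming binding only beyond replicate uncertainty.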